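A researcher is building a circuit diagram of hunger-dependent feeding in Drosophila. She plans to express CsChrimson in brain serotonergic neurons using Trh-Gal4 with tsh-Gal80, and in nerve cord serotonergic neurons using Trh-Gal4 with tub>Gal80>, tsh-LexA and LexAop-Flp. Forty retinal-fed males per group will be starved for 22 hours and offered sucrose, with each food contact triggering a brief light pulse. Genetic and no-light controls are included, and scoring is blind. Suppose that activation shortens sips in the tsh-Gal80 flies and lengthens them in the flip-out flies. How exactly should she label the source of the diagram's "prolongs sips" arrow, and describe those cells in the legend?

The genetic and no-light controls, with blind scoring, make a visual response or scoring bias unlikely, and both groups share the retinal and starvation. I would accept that activating the flip-out population lengthens sips. What needs settling is which cells that population contains.

The tsh-LexA and Flp pair is meant to select the nerve cord, but excision of Gal80 is permanent and inherited by daughter cells. Any cell whose lineage expressed tsh-LexA can therefore make CsChrimson if Trh-Gal4 is active in the adult. That could include brain cells, so the two genotypes need not be complementary. Their opposite effects show that the populations differ without locating either.

Nor is teashirt confined to the central nervous system, since it patterns the trunk broadly. Serotonergic neurons also exist in the enteric system, around the foregut and proventriculus, and the intersection could capture them. Red light passes through cuticle well enough to reach such cells, and gut neurons could plausibly alter sip duration. None of the listed controls separates them from cord neurons, and a standard brain and cord dissection would discard them. I cannot say that they cause the effect, but I am confident that this design leaves it open.

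She should label the source "Trh-Gal4 ∩ tsh-LexA flip-out cells". The legend could read: "Trh-Gal4 cells with current or past tsh-LexA expression in their lineage, whose contact-triggered activation prolongs sucrose sips in starved males. These are expected to include nerve cord serotonergic neurons and may include enteric, other peripheral or brain cells. The responsible subset and its transmitter have not been established."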